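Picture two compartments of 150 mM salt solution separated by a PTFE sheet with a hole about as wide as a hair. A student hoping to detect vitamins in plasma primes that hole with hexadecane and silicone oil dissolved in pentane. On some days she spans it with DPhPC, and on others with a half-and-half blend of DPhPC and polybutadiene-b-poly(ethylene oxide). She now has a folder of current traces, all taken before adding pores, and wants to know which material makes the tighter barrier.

These currents arise from ions taking every available route between the compartments, whether through the membrane or around its edge. At that edge sits the oil left when the pentane evaporated. Each trace therefore describes a membrane and its oil together.

Now, DPhPC seals on either hexadecane or the silicone mixture. The blend seals on hexadecane but reportedly leaks when silicone oil is included. Perhaps the rim seals badly, or perhaps the polymer packs differently. We do not know. Either way, ranking her traces could lead her to reject the membrane better suited to plasma.

What should she do? She should get a chamber and sheet free of silicone, and prime the hole for both materials with 4% hexadecane in pentane. She waits two minutes, forms the membrane and lets it settle for five to ten. Then she checks capacitance to rule out an oil plug and calculates G = [I(V) − I(0)]/V, looking for less than 0.1 nS.

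This advice rests on qualitative evidence for one short copolymer. To check it for hers, she should repeat all four pairings of material and oil and see whether only the blend with silicone stands out.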